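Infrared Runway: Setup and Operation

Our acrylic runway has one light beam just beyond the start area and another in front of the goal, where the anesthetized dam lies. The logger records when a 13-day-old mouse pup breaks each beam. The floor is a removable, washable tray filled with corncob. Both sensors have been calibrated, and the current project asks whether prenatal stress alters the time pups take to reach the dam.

1. Save enough soiled bedding from each litter's cage for all its runs. On clean corncob alone, most pups may freeze even with the dam ahead, and the logger cannot distinguish that from indifference to her.
2. Combine 30 cc of it with every 100 cc of clean corncob. This supplies the familiar background that her scent alone does not.
3. Cover the whole tray evenly, including the start area. A concentrated patch could become a competing goal.
4. Keep the dam and waiting pups warm, because both chill easily.
5. Empty, wash and dry the tray after every run, then refill it with that litter's mixture. Plain corncob or another litter's mixture would make the floor unfamiliar again.
6. Watch untreated pups from several litters before fixing the settings, because the ratio is a starting recipe borrowed from standard cages. If they stay motionless, adjust the bedding before extending the time limit.
7. Record timeouts as censored and score immobility by eye or video, since the beams do not show why a pup failed to arrive.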